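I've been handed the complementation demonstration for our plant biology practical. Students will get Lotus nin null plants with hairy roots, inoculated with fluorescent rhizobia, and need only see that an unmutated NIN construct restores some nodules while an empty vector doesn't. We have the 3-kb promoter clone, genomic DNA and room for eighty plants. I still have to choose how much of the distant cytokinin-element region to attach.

The easy choice is the core with short flanks, which raises the issue of a construct that only just does its job. Those can inflate the importance of any motif one then mutates. For NIN, a 1-kb enhancer makes nodules depend on the Cyclops-binding element, while a 5-kb one doesn't, possibly thanks to extra sites in the flanks.

But I'm assigning no function to any motif. The students need some rescue from an intact construct, and the short fragment provides it, with infected nodules on somewhat under half of transgenic root systems.

I'll amplify 1 kb around the core, fuse it to the promoter and NIN, and split the plants between that and the empty vector. The class can pool its counts.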